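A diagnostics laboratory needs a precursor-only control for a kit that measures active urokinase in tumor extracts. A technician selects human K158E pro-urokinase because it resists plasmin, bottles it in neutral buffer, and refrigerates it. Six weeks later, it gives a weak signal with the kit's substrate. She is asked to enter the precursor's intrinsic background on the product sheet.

Entering that reading could attribute two-chain activity to the precursor.

1. Where could active enzyme come from? Urokinase itself apparently cuts K158E after residue 158, even at 4 °C, so plasmin resistance does not guarantee stability.

2. How should she obtain the value? She should store a fresh lot in pH 7.4 PBS with 10 mM benzamidine, remove this rate-lowering inhibitor by size exclusion before each run, and test immediately.

3. Can she promise a shelf life? She cannot yet. Activation evidence is modest and extended protection is undemonstrated, so she must compare aging aliquots with initial readings.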